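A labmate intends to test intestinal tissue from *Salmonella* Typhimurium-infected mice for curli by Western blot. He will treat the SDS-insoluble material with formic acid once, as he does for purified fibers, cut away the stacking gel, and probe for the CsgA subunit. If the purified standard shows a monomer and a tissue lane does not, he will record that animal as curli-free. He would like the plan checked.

This plan risks false negatives. A single treatment releases CsgA from purified curli, yet in infected mouse colon it leaves anti-curli signal in the wells he means to discard. His standard therefore cannot vouch for tissue recovery.

He should give each washed pellet three cycles of 90% formic acid, an hour at −80°C and 24 hours of lyophilization, then transfer with the wells attached. Because well signal alone is inconclusive and could be nonspecific, he needs identically processed uncolonized tissue too. Approve the plan with those changes, and replace "curli-free" with "CsgA not detected."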